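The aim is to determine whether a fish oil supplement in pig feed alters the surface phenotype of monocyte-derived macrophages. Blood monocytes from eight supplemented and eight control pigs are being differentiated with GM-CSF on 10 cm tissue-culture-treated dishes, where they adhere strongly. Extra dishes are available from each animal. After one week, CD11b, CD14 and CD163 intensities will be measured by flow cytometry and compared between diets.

Detachment will be brief and unheated, with scraping to recover resistant cells. In comparable mouse cultures, Accutase at 37°C diminishes CD11b staining. A similar loss here could differ between diets and pass for a nutritional effect.

Monolayers will be washed with calcium- and magnesium-free PBS and covered with 4 mL of room-temperature Accutase. At ten minutes, however many cells remain attached, the suspension will be removed into cold medium with 10% serum. The remaining layer will be scraped gently into cold PBS. Both portions will be pelleted together (300 × g, ten minutes), washed, and labeled with the panel and a viability dye.

The mouse evidence is slight and does not establish what happens to pig cells or other markers. Extra dishes from both diets will therefore be processed first, by this procedure or by 15 minutes of EDTA on ice and scraping. For every marker, we will calculate R = Accutase median / EDTA median in matching live gates. If R is below one beyond replicate scatter, we will reduce the exposure or adopt EDTA. We will also inspect survival and subset frequencies, since enzyme-free harvesting can kill a sizable minority of cells. Diets will be compared once the harvest is settled.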